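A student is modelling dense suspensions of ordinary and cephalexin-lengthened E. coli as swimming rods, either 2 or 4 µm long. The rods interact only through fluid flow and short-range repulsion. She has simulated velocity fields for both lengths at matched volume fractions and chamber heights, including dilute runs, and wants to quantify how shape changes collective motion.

Neighbours moving together concentrate velocity power at low wavenumber q. Summing Fourier power around rings contributes a factor of q, and dividing by area A and mean squared speed gives E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩). Independent swimmers also contribute, so the collective amplitude is E at its dense peak minus the dilute value there.

In living cultures, cephalexin can increase Antigen 43 adhesion, and the resulting clumps could add power too. These rods have no attractive interaction and cannot stick. She can therefore compare amplitudes directly and attribute the difference to length within her model.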